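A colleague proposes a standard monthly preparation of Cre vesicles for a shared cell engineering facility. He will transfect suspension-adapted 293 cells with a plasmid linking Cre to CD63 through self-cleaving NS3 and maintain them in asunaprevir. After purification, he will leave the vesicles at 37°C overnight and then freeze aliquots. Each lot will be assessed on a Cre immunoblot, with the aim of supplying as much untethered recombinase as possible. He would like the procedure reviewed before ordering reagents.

Most people would start as he does, protecting the fusion with inhibitor and counting on warmth to release Cre afterwards. His lots would contain almost entirely tethered Cre. Extending the incubation would not rescue them, since even 72 hours at 22 or 37°C releases no appreciable extra cargo. Nor is there reason to rely on more washing, because vesicles that have never met the drug also stall after isolation. Whether withdrawing it before harvest helps is not established.

The most important correction is to remove asunaprevir from production. Drug-free vesicles yield cleaved Cre, though some fusion persists. The overnight incubation should go as well.

He should transfect in serum-free medium and harvest 48 hours later. Isolation should proceed at 4°C through differential centrifugation, flotation on iodixanol and a wash in PBS. Aliquots can then be used immediately or placed at −80°C.

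He needs only enough inhibitor for a small control culture at 3 µM, which identifies the fusion at about 100 kDa. Cleaved Cre runs at about 38 kDa. A second control should express Cre with no anchor, and he should blot cells as well as vesicles. That control belongs in the cell lane alone, and a vesicle signal would suggest passive loading or contamination.

On the first lot, he should compare equal quantities of treated and untreated vesicles, before and after warming, and reinstate a step only if it increases cleaved Cre over the untreated, unwarmed sample. Resistance to proteinase K that is abolished by detergent will confirm enclosure, but cannot date the cleavage.

Facility users should be told that the blot does not demonstrate delivery, which remains unestablished for NS3 vesicles and needs a separate reporter assay. If lots contain too little cleaved Cre, he should change to the C1A/S155D DnaB mini-intein, again without warming.

I recommend approving the procedure once the production inhibitor and the overnight incubation have been deleted.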